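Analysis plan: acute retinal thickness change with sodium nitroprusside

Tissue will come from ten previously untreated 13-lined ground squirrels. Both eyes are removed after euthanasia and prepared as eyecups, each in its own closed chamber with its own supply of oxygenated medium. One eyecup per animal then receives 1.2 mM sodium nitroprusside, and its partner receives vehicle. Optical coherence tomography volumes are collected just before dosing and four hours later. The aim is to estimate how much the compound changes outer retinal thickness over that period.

The partner eyecup will serve as the control in an ordinary paired analysis.

Such pairing requires that treatment of one eye leave the other unaffected. This can fail in a living ground squirrel, where a damaging intravitreal dose of nitroprusside can also injure the opposite eye and shrink the difference between them. Separate vehicle-only animals are then needed. Here, the eyes leave the animal before any exposure and share no circulation, nerves, or medium. The treatment has no route to the partner, so extra control animals are unnecessary, and pairing usefully removes variation between donors.

1. Randomly choose which eye of each animal receives the compound. Match dissection delay, temperature, lighting, and added volume within each pair.
2. Apply exclusions for tears or detachment using the initial scans, before dosing. If one eyecup fails, exclude the pair and record why.
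3. Register the final volume to the initial one. A reader masked to treatment will measure outer retinal thickness at the same five locations in each and note any disrupted bands.
4. Average the locations, and calculate each eyecup's fractional change as final thickness/initial thickness − 1. Positive values indicate swelling, and negative values indicate thinning.
5. For each animal, calculate d as the treated change minus the vehicle change. This removes the change caused by handling and time in medium.
6. Report the mean of d with its 95% confidence interval, mean ± t × s/√n. Here s is the standard deviation of d, n is the number of pairs, and t is the critical value for n − 1 degrees of freedom.
7. Plot every pair, inspect the differences for outliers, and perform a two-sided paired t-test.

The estimate will be reported as the acute effect on isolated tissue. It does not describe degeneration over weeks in a living animal.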